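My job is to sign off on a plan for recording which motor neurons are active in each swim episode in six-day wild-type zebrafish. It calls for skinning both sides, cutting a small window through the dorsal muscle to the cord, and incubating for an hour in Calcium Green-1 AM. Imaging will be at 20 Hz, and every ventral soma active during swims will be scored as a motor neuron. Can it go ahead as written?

The scoring assumes that only one class of cell gets labeled, yet the window gives the label a second way in. When purity depends on keeping a reagent in one compartment, even a small bypass can undermine it, and nothing in the image need announce the change.

Motor neurons reach out into the muscle, which is probably why they pick up dye placed there. Interneurons would be newly within reach through the window. Some are ventral and active during swims, so our criteria wouldn't reject them, and we could attribute their activity to motor neurons. This is an inferred risk, but I see no reason to take it.

I'll approve the plan once the window is deleted. With only the skin removed, an hour in 50 µg/mL dye, kept dark and followed by a thorough wash, loads most local motor neurons, and ordinary widefield optics can see them. Sensory neurons load little, and I'd allow for about one off-target cell in twenty. Since that number is thinly supported and comes from Rhod-2 AM, I'll ask for a check of our own peeling with that dye in GFP-labeled motor neurons, counting both the green cells that contain dye and the dyed cells that aren't green.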